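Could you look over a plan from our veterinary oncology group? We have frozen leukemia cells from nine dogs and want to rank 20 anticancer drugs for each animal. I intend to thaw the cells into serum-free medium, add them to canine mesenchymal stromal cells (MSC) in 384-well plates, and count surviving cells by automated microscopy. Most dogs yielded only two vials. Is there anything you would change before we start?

Suspend the thawed cells in screening medium that has spent three days on MSC. In fresh medium, primary leukemia cells can detach the stroma, forming clumps that spoil counts and rankings even while stroma-only wells look perfect.

Start extra MSC dishes six days ahead. Three days before thawing, at roughly 70% confluence, rinse them with PBS and feed them serum-free screening medium. The day before thawing, plate washed MSC in 30 µL of fresh screening medium, at a density that gives a continuous layer. Next day, spin the dish medium and use the undiluted supernatant immediately for your suspension. Gently add 15 µL on top, making one third conditioned medium. Dose 24 hours later and image after another 72.

Look for holes and clumps at dosing and readout, and repeat badly detached screens. This approach rests on limited experience with one MSC line, and dogs and these volumes are extrapolations. Compare both media using your most plentiful samples, checking that potencies agree where both layers survive.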